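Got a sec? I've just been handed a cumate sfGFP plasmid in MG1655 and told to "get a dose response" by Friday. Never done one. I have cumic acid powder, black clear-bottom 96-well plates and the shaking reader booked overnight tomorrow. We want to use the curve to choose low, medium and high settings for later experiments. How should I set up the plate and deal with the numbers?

Make 100 mM cumic acid in ethanol (16.4 mg/mL), and start three overnights today, plus nonfluorescent MG1655.

Tomorrow, dilute 1:200 into 150 µL per well, ideally in supplemented M9, with antibiotic for the plasmid strain. Give each culture a row containing zero and eleven twofold dilutions from 500 µM, all at 0.5% ethanol. Add medium blanks and the nonfluorescent control. Shake lidded at 37 °C, reading OD600 and GFP (485/515 nm) every ten minutes. Fix the gain low enough that induced cells won't saturate it.

Subtract blanks, divide GFP by OD at a matched mid-exponential density, and subtract the control's value. Plot against log dose and fit a Hill curve. Choose doses giving about 10, 50 and 90% of the range without slowing growth, and recheck them if you change medium or vessel.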